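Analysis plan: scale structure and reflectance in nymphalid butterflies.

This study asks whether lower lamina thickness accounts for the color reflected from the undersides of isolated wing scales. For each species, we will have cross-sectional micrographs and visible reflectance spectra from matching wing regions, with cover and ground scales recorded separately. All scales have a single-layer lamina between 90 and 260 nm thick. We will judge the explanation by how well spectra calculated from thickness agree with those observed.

We will calculate film spectra with an index of 1.56, averaging over thickness and illumination angle, then move peaks and troughs 40–80 nm redward as our initial prediction. Laminae typically reflect as if 20–25 nm thicker than their sections, which tilt and metal coating cannot explain. Uncorrected comparisons could therefore wrongly reject the lamina as the color source.

Because evidence across laboratories is mixed, we will estimate our own offset as mean observed minus calculated wavelength across several thicknesses. Agreement will be judged on specimens withheld from that estimate.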